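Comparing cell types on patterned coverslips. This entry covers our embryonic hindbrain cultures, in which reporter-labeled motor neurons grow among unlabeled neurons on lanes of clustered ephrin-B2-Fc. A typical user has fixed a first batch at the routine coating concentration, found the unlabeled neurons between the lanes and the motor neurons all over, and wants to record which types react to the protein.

1. Before recording "unresponsive," run the routine concentration beside one at least fivefold higher. Trapping one cell type can require more protein than repelling another.
2. Match Fc controls to each dose in molarity and antibody, because heavier coating might itself bias position.
3. Score each type separately as on-lane density divided by summed on-lane and off-lane densities, since pooling hides opposite responses. Controls should give about 0.5.
4. Film any accumulation, because adhesion or attraction can mimic stopping.
5. Let your comparison set the working dose, as the fivefold guideline is only lightly tested.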